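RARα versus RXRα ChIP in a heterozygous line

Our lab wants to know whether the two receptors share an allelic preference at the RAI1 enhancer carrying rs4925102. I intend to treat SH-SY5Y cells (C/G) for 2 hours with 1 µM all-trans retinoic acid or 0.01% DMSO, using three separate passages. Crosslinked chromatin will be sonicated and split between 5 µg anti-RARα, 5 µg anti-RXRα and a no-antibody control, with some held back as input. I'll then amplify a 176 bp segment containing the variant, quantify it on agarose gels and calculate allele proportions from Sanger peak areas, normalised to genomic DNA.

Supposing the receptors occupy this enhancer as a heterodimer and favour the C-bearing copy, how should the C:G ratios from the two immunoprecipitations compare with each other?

ChIP recovers whole sonicated fragments, typically a few hundred base pairs long, so a receptor bound nearby can bring down rs4925102 too. A linked variant could then contribute to the allelic skew. That bears on whether this particular base causes the preference, but your question is whether the receptors share one, and a heterodimer anywhere on the fragment delivers the same allele to both antibodies. Separating the ratios would take substantial binding of one receptor without the other close by, such as RXRα with a different partner, and nothing you describe suggests that.

The two C:G ratios should therefore be about equal, and both above 1 after normalisation to genomic DNA. Input should sit near 1, and the no-antibody control should give little product. The antibodies may yield different band intensities, but recovery efficiency affects both alleles alike and cancels in the ratio, provided each signal is well above background. Retinoic acid may change overall occupancy, yet within each treatment RARα and RXRα should show the same C bias, within the scatter of your three passages.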